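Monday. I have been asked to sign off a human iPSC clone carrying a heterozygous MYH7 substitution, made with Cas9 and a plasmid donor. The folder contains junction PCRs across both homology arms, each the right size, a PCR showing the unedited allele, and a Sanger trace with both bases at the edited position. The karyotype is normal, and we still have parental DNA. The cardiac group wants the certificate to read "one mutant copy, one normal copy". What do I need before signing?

That wording is a count, and nothing in the folder counts copies. Each PCR sees only what lies between its primers. If recombination left a long tandem duplication, with a normal copy beside the edited one, both junctions could still be perfect. The other chromosome supplies the normal product and base anyway, and a karyotype would miss tens of kilobases. I don't know how often this happens, so I will test this clone.

I cannot breed away the other chromosome, which makes dosage the deciding measurement.

1. I will run digital PCR on clone and parental DNA, using a target near the edit that both alleles share and a two-copy reference elsewhere.
2. I will calculate copy number as 2 × (target/reference in the clone) ÷ (target/reference in the parent).
3. I will count each base with allele-specific probes, since Sanger peaks are too rough. Two copies at 1:1 normal to mutant support replacement, and I can sign. Three at 2:1 indicate a retained normal copy.

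An abnormal count means choosing another clone or doing three more things.

4. I would sequence the genome, using depth boundaries and junction reads to establish extent and orientation. In a heterozygote, depth should rise by about half. I would also list any other genes in the interval, including intronic ones.
5. I would locate the mutant copy by choosing a rare restriction site unique to it, predicting fragments for each arrangement and running a pulsed-field Southern blot.
6. I would disable the untargeted allele in a subclone, then sequence cDNA and measure both proteins by targeted mass spectrometry with labelled peptides. Total expression could look normal, and transcript ratios need not match protein ratios.

For today, the certificate can say only that the mutation is present and the junctions are consistent with correct targeting.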